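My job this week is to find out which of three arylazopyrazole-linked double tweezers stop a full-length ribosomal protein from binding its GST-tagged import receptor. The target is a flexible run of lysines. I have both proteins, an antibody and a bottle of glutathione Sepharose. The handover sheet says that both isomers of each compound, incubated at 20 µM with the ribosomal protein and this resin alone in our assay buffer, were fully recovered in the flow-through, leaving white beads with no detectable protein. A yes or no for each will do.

My first thought is that tweezers like these can spoil a pull-down by binding the resin. That could remove free compound or tether the prey, hiding inhibition and forcing me to compare them in solution. But the handover sheet covers precisely this, with my resin, buffer, prey and concentration. The compounds pass through and the prey stays off the beads. I can run the ordinary competition pull-down, which also lets me use the whole protein without waiting for a labelled peptide.

1. I will load one batch of resin with GST-receptor, wash it and split it equally, so that every tube has the same amount of bait.

2. I will irradiate portions of each compound at 520 nm for E and 365 nm for Z, then shield them from room light.

3. I will preincubate equal amounts of ribosomal protein with each preparation at 20 µM, staying with the conditions already checked. Compound goes in before receptor because I am asking whether it prevents binding.

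4. I will include a solvent-only tube to define full binding and a GST-only tube to define background, with the same solvent content throughout.

5. I will save an input sample, add the mixtures to the beads and incubate them all for the same time. Then I will wash them identically and elute in sample buffer.

6. I will blot inputs and eluates within the linear detection range and stain for bait. For each lane I will subtract background, divide prey by bait and express the result relative to solvent.

7. I will repeat the experiment independently and call a compound an inhibitor if it consistently lowers recovery beyond the scatter of the solvent controls, while the input remains soluble.

That gives the requested yes or no at this concentration. I will describe any positives as preventing binding in vitro, since I will not have tested existing complexes or cells.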